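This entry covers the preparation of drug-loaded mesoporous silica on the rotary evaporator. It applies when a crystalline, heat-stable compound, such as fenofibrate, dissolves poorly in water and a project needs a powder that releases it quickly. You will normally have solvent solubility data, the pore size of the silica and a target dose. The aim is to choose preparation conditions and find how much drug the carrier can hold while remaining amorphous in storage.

The customary setting of 40 °C under vacuum can leave some drug crystalline and make release markedly slower. Cool solution probably saturates before adsorption is complete, whereas hot solvent keeps the drug dissolved as it moves into the pores. Step 3 therefore deserves the most care.

1. Select a good solvent for the drug. Use ethyl acetate for fenofibrate, because isopropanol leaves more crystals and material from boiling acetone keeps poorly.
2. Dissolve 2.4 g of drug in 100 mL, so that no crystals remain, and add 5.6 g of silica.
3. Evaporate at the atmospheric boiling point, 77 °C for ethyl acetate, with the apparatus vented and turning at about 50 rpm. Allow up to roughly 30 minutes for the liquid to vanish. Never substitute a hot bath under vacuum, because reduced pressure keeps the liquid cool. Temperature can outweigh solvent choice.
4. Afterwards, dry below 10 mbar for 30 minutes to remove retained solvent, and measure what is left. No best temperature is known for this stage.
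5. Adjust loading only after temperature, or you may sacrifice capacity needlessly. With 16–19 nm pores, aim for 20–30% fenofibrate. Expect crystals during storage near 35%, and immediately near 40%.
6. Test new and aged powder by both calorimetry and diffraction, since calorimetry can miss traces. Fenofibrate crystals melt near 80 °C outside the pores and around 60–65 °C within them.
7. Run non-sink dissolution for two hours, because nearly amorphous powders can release differently and dissolved drug may precipitate.
8. For any new drug, compare hot and cool preparations, as the evidence extends only to fenofibrate on one silica at bench scale. Average the squared differences in percent released to obtain D, then calculate f2 = 50 log10[100/√(1 + D)]. Profiles differ when f2 falls below 50.

If heat degrades your compound, choose a lower-boiling solvent or work at the highest temperature it tolerates.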